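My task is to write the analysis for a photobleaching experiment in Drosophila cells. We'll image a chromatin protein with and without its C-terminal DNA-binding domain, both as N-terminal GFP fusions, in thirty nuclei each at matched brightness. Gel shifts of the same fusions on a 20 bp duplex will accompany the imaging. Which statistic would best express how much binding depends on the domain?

Whatever I calculate, the effect of removing one piece will be measured only in the presence of an added piece. Additions change a molecule's contacts, and they needn't change them equally in two variants.

Yeast rescue screens come to mind. Extra copies of a tagged protein can correct a defect that the normal protein can't, for reasons unknown, and a good band on a blot gives no warning.

Matched brightness would be my reassuring band. GFP might obstruct a secondary DNA contact that only the truncation depends on. Its fluorescence would recover too quickly, its gel shift would weaken, and the two assays would agree in overstating the domain's role. I can't know that this happens in our protein, and no statistic from this pair could tell me.

So I won't assume GFP divides out when it may impair the truncation alone. I'll request both proteins as C-terminal fusions too, and compare the deletion's effect on recovery between tag positions. For gel shifts, I'll ask for untagged proteins alongside the fusions on 20, 40 and 60 bp duplexes, since either tag or length can reverse the outcome. I'll report KD(truncated)/KD(full-length) separately for every condition, taking the untagged ratios as our estimates.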